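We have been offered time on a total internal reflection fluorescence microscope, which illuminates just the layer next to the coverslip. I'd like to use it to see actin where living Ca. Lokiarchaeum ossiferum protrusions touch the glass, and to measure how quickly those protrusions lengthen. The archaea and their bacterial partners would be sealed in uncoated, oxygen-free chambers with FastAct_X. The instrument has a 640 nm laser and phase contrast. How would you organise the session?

Switch to the original FastAct, which labels actin in living L. ossiferum. FastAct_X, like SiR-actin, leaves these cells almost dark. Add stock at 1:1,000, allow at least three anoxic hours, and check that the bacteria and a dye-free chamber show no signal.

Take native speeds from unstained cells by phase contrast. In LED-lit FastAct movies of this archaeon, protrusions lengthen at approximately half the unstained rate, and anything similar under your laser would bias your answer.

If you need speeds from the fluorescence itself, divide one culture between FastAct and solvent alone and incubate equally. Measure growth in each by phase contrast, with the laser on and off. Try less dye if slowing tracks the dye, less exposure if it tracks the laser, and either if it requires both. Then measure again.

"Will turning things down definitely get us normal speeds?"

No. Those adjustments are unproven, and incubation or sample differences could be behind the gap. Accept fluorescent rates once they match those of unstained cells with the laser off. Until then, publish the unstained rates.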